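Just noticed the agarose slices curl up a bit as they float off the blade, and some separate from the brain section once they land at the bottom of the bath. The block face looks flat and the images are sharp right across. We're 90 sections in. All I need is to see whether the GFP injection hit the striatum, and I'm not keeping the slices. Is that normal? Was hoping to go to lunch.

Yes, that's normal, so go to lunch. Thin agarose slices often curl as they leave the blade, and agarose grips the brain only loosely, so the two readily part in the bath. The images come from the tissue still in the block, and a flat face with sharp images after 90 sections means it is cutting well. I wouldn't change any settings.

On your way out, check that loose slices aren't collecting on the blade or under the objective, and that the remaining run covers the striatum and the whole injection site.

When you're back, look for the needle track and the GFP-positive cell bodies around its tip, since labelled axons can be bright well away from the injection. Turn the display brightness down to find the centre, then up to see the corpus callosum and lateral ventricle in the autofluorescence. Those landmarks should tell you whether you hit the striatum.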